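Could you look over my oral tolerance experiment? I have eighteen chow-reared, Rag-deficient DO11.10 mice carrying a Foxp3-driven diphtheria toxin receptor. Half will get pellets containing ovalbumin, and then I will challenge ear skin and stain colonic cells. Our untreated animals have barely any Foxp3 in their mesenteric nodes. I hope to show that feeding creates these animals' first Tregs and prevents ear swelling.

Stain untreated colon and small intestine before committing this cohort. These mice can have a higher Foxp3+ share of gut CD4+ cells than wild-type mice without ever receiving ovalbumin, even though thymus is essentially negative and spleen and nodes are very low. Not every laboratory finds this, so you need your own baseline.

1. Record percentages and absolute counts in every tissue you will analyze, alongside wild-type BALB/c mice.
2. Give controls the same base pellets without ovalbumin. For later litters, compare chow with purified casein diet from before weaning, expecting a smaller but persistent background.
3. To claim new conversion, deplete Tregs with your receptor system in both groups. Confirm intestinal depletion in spare animals before feeding, because an increase could otherwise reflect expansion.
4. Examine the thymus directly. Helios, Neuropilin-1 and DNA demethylation can all make the gut cells appear thymic.
5. Keep the ear challenge in both groups. Background Tregs need not prevent skin inflammation, so their presence alone does not demonstrate tolerance.

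If untreated colon contains Tregs, describe what feeding adds and drop the claim that these are the first.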